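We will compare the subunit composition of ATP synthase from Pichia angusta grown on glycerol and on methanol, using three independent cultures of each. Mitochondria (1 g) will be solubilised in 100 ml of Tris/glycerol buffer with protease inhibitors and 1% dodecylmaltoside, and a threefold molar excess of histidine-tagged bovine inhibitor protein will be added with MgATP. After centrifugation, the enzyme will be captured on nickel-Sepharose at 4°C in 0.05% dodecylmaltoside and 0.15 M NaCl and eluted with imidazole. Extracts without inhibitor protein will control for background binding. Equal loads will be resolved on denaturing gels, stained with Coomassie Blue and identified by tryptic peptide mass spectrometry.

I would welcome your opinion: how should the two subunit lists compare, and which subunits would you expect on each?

Let's start with what this purification relies on. It uses a bovine inhibitor, so we need that protein to recognise a fungal enzyme. Its binding site at the catalytic interface of F1 is well conserved, bovine inhibitor works on yeast enzymes, and MgATP supplies the turnover that traps it. Capture should work.

Next we draw the membrane domain. We are holding the complex by its head and trusting everything else to stay attached. Bovine enzyme keeps its small membrane subunits e and g in dodecylmaltoside, but yeast enzymes hold them much less firmly. This detergent converts yeast dimers to monomers and readily strips the dimer-associated subunits e, g and k. Here we have a gram of detergent per gram of mitochondria, followed by washing in more, so we should expect substantial or complete loss. Our control without inhibitor reveals contaminants but cannot reveal losses. Nor does treating both samples alike rescue the comparison, since any difference in those subunits washes away.

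We could also miss subunits that are present. Subunits a, 8 and c are very hydrophobic, stain poorly and give few useful tryptic peptides, and c may run as an oligomer. Chymotrypsin digestion or intact-mass analysis of a solvent extract would address that.

So we expect essentially identical lists, since both carbon sources require respiration and methanol mainly remodels peroxisomal metabolism. Each should contain alpha, beta, gamma, delta and epsilon; OSCP, b, d and h; and f, i/j, a, 8 and c, subject to those detection limits, plus the added bovine inhibitor. Subunits e, g and k will probably be absent or at trace levels in both, despite belonging to the enzyme in the membrane. To compare the full composition, we should also extract with digitonin, analyse dimers from native gels, and look for the missing subunits in whole mitochondria and the column flow-through.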